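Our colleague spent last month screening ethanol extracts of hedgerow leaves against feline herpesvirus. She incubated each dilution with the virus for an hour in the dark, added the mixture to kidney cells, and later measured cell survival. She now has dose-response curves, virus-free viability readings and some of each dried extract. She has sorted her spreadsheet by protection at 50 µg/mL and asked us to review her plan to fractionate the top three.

The ranking needs a correction first. Alcoholic leaf extracts usually contain pheophorbide A, a chlorophyll breakdown product that can inhibit enveloped viruses at tens of ng/mL, even with dark incubation. Just 0.1% by mass would supply 50 ng/mL in her wells and might explain an entire hit. Rejecting everything that contains it would lose good extracts too, so she should proceed as follows.

1. Quantify the pigment in every extract by HPLC at 650 nm against an authentic standard.
2. Test pure pigment with her own virus, cells and lighting in three independent runs, using up to twenty concentrations clustered around the steep region. Fit fractional protection as P(c) = c^h / (EC50^h + c^h), where EC50 gives half protection and h is the slope.
3. For each dose, calculate c = dose × pigment mass fraction, then excess = measured protection − P(c).
4. Compare at the lowest strongly protective, non-toxic dose within a dose-dependent response. Dilute further if the prediction nears 100%, since saturation hides other actives. Consult the viability readings, because toxicity can depress protection and stimulated metabolism can inflate it.
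5. Keep extracts with over 80% protection and a positive excess beyond the combined uncertainty of measurement and prediction. Estimate noise from controls, starting at about ten percentage points. Rank by excess, breaking ties by lower effective dose.
6. Partition the leaders between ethyl acetate and water. Repeat the comparison then and after fractionation, because the pigment concentrates unevenly. Use LC-MS to find features enriched in fractions with excess over their inactive neighbors, and test pure candidates.

Excess could still reflect tannins, related pigments or synergy, and this approach has not been shown to deliver new antivirals. Results differ between laboratories, so her own pigment curve must establish whether the correction matters here.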